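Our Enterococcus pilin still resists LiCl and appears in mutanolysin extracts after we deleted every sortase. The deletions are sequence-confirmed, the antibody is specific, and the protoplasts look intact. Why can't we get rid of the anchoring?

You probably have got rid of the covalent anchoring. Resisting LiCl and appearing in a mutanolysin extract shows only tight association, which an enterococcal pilin can have without any sortase. Salt disrupts only some noncovalent interactions, while digesting the wall also frees bound or trapped protein.

Look at the band pattern first. Wild type should give a high molecular weight ladder, and the deletion should give essentially monomer. Then compare equal cell equivalents of both strains across the medium, the digest, and separate LiCl and SDS washes (0.5% SDS, 25 °C, 90 minutes). A shift into the medium or washes in the mutant supports loss of anchoring, even if plenty remains in the digest. No shift is inconclusive, since unanchored pilin can resist both washes.

The stronger test is to break the cells, boil the walls twice in 4% SDS for 30 minutes, wash out the detergent thoroughly, and only then add mutanolysin. Wild type should retain pilin and the mutant should lose it. I'd only revisit the strain if signal survives that treatment or a true ladder persists after thorough boiling. In that case, repurify a colony and check the whole genome for another sortase, since plasmids can carry pilus clusters, particularly in E. faecium.

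Uncleaved pilin also keeps its C-terminal hydrophobic segment and charged tail, so it may stay in the membrane, and protoplasts can look intact while shedding enough membrane to give a good band. Spin the extract at 100,000 g for an hour and blot equivalent amounts of pellet and supernatant, ideally with a membrane protein as a marker. If the pilin pellets, but stays soluble when you add 1% Triton X-100 beforehand, membrane carryover is your answer. Adding the detergent-free spin to your protocol should fix it.

If it stays soluble without detergent, it may simply have been freed from the wall, or a protease may clip it off its tether during digestion, especially if it runs slightly smaller than the protoplast form. To limit clipping, shorten the digest, add protease inhibitors and use well-washed exponential cells. In E. faecalis, GelE and SprE are worth suspecting if your strain makes them.

If you want pilin released into the medium, try truncating it just before the LPXTG motif, which should work if the tail is what holds it. Keep it in the sortase deletion background, and use the SDS-boiled walls as your anchoring readout, since retained pilin may still stain on whole cells.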